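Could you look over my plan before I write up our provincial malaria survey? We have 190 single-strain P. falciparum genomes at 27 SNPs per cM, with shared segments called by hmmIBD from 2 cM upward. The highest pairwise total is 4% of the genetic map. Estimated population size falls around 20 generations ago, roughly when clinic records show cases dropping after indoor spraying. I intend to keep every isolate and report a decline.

Go ahead. An IBDNe dip there can partly reflect accurately called segments from ancestors under 1.5 generations ago. Removing those greatly reduces it in simulations but is difficult in field samples, and longer cutoffs retain them while harming older estimates. However, siblings often share a quarter to half of their genomes, and your closest pair shares 4%, so there are no immediate relatives to prune.

Keep all isolates and the 2 cM cutoff, and report the decline with its intervals alongside the clinic records. Labs' results on such dips are mixed, so check your pipeline on a routine matched simulation.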